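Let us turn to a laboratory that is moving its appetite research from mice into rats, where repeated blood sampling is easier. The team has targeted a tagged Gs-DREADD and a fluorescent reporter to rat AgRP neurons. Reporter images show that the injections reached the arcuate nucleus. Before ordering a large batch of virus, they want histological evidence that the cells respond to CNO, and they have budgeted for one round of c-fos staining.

That budget needs a second antibody, against phosphorylated CREB, or pCREB. You have learned that Gs activates CREB and that CREB regulates Fos, but the first event does not guarantee the second. In mouse AgRP neurons, Gs can raise pCREB and sustain feeding for days while c-fos stays flat. It is Gq that induces c-fos, and it does so without detectably raising pCREB. A blank c-fos result could therefore make this team abandon a good virus.

The mouse evidence is limited, and rats may differ, so they should pilot both markers, with pCREB as the intended primary endpoint.

First, they use freely fed animals early in the light phase, since hunger can raise pCREB by itself. They begin with the mouse conditions of 1 mg/kg CNO intraperitoneally and fixation at two hours.

Second, they include receptor-expressing rats given saline and reporter-only rats given CNO. A Gq-DREADD group shows that they can detect c-fos. A separate fasted group checks the pCREB stain, although the 20-hour fast used in mice needs confirming in rats.

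Third, they immunostain the receptor's tag, because functional amounts may be too faint to see directly. For each rat, they divide the number of cells positive for both pCREB and reporter by the number positive for reporter, and multiply by 100. No rat is dropped for lacking c-fos.

Fourth, they take the pilot's pCREB difference, Δ, and between-animal standard deviation, σ, and use about 16(σ/Δ)² + 1 rats per group for 80% power at a two-sided α of 0.05. Calling c-fos unchanged requires a confidence interval inside a margin chosen beforehand.

Finally, they seek independent support by measuring hypothalamic Agrp and Klf4 mRNA at two hours and following food intake in other animals for 72 hours. If pCREB rises only when receptor and CNO are both present, the receptor is signalling, whatever c-fos does.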